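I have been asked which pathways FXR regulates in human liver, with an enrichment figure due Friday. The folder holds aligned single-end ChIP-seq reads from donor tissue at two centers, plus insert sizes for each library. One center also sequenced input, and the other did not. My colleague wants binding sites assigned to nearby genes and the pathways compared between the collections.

My pathways depend on gene lists, and those depend on peaks. If I use input wherever it exists, I could manufacture a difference between centers. An input that underestimates local ChIP background can make MACS2 report several times as many sites, dragging irrelevant genes along.

So I will first call the samples that have input both with and without it. Every run gets `-q 0.05`, `-g 2.7e9`, blacklist filtering, and `--nomodel --extsize` set to the measured insert size.

I need to see the added peaks by themselves, since the strong ones would flatter any average. I want summits clearly above adjacent ChIP signal and FXR motifs in excess of matched random intervals. If both are lacking, I will take the no-control calls and exclude obvious input pileups. If the additions look real, I will retain them for a separate analysis of that center.

Either way, the comparison between centers starts from no-control calls, filtered alike. I have too little evidence to consider that universally better. Before assigning genes, I will confirm that NR0B2 and ABCB11 retain peaks and record every run's count.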